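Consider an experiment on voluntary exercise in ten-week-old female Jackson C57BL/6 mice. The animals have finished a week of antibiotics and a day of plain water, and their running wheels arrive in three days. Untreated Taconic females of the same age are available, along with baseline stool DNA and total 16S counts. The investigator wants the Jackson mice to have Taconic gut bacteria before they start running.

Place each recipient in a clean cage with one Taconic female and keep them together. Her community should resemble the donor's after about one day, whereas gavaged faeces or caecal contents would need about seven and miss the deadline. Verify by sequencing on days one and three, then weekly, that donor variants have arrived and few native ones remain. Total counts cannot show engraftment because they recover unaided. Each transfer direction also needs its own pilot. Antibiotics do not stop gavage from sometimes failing one way, and whether co-housing helps then is unknown.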